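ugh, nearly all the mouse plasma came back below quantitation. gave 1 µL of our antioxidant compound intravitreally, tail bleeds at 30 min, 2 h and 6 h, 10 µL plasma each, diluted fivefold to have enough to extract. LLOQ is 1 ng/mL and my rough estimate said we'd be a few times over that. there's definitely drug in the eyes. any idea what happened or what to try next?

My bet is the dilution. Unless your LLOQ already accounts for it, your real limit is 5 ng/mL in the original plasma, so even a correct estimate could leave you below quantitation. I'd check these in order:

1. Ask the analyst whether the limit refers to neat plasma and whether there are small peaks below it. If so, extract the 10 µL undiluted with 30 to 40 µL of cold acetonitrile containing internal standard, and reconstitute in a minimal volume. Recheck the LLOQ at that scale, since you only gain if more drug reaches the instrument.

2. Your estimate may be high if it assumed instant absorption, because gradual release from the eye flattens the peak. Recalculate using ocular half-life and systemic clearance, and adjust the sampling times to suit. Slow transit from vitreous to blood can lower and delay the peak further. That varies by drug and may not apply in mice, so check by adding a 12 to 24 h bleed while keeping the early ones.

3. The antioxidant may be oxidizing after collection. Spike fresh blood, handle it like your samples and compare it with an immediately processed aliquot. If it drops, work on ice and test a stabilizer such as ascorbate.

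If sensitivity still falls short, use terminal bleeds from three mice per time, which give about 200 to 400 µL of plasma each, plus matched eyes. Before dosing more animals, try pooling and concentrating any leftover extracts by time point to see how far under you are.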